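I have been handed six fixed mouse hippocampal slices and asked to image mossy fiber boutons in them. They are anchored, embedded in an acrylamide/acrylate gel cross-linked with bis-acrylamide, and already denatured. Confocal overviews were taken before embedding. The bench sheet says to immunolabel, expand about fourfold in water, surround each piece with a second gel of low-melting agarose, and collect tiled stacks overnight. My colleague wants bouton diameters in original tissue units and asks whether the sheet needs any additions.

The second gel makes me pause. Some bis-acrylamide reacts at only one end, so the first network carries dangling vinyl groups. If I polymerized fresh acrylamide inside it, the growing chains could incorporate those groups and tie the networks together, which should hinder later swelling. In an iterative protocol without cleavage, I would consume them between castings with ammonium persulfate and TEMED in monomer-free water.

But this second gel is agarose. It sets on cooling, without radicals or vinyl monomer, so it has no chemistry with which to join those groups. It is only a mount, and nothing has to swell afterward. This is ordinary single-gel expansion, and I will follow the sheet.

1. I will wash the denatured gels into staining buffer, apply primary and secondary antibodies, and wash thoroughly after each.
2. I will expand them in pure water, changing it until their width stops increasing, because remaining salt keeps them small.
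3. I will lay each piece in a glass-bottomed dish with the tissue toward the objective and wick away the excess water.
4. I will melt the agarose in water, let it cool until just warm, and pour it around the piece without letting it run underneath. Once it sets, I will keep the dish humid and covered.
5. I will take an overview of each mounted sample and register it to the earlier image. The distance between two landmarks now, divided by their original distance, gives that slice's expansion factor. The remaining mismatch shows any distortion.
6. I will collect the stacks and revisit the first tile in the morning to check for drift or drying.
7. I will divide each bouton diameter by the factor measured for its own slice.

I will tell my colleague that the preparation can go ahead as written.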